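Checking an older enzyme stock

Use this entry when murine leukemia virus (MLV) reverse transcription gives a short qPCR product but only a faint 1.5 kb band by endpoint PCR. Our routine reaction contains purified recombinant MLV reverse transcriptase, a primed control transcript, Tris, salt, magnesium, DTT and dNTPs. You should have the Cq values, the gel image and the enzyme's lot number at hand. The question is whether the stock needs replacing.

Blaming missing ribonucleotides would misdiagnose this faint band. That explanation applies when melittin-permeabilized MLV particles copy their own genomes, where efficient synthesis needs IP6 and millimolar ribonucleotide, such as 6.7 mM ATP or CTP. Our reaction uses purified enzyme on a supplied transcript and needs neither supplement, so carry out the ordinary checks.

1. Examine the transcript on a denaturing gel, because broken RNA can yield short products while losing long ones.
2. Amplify a known DNA template with the long-product primers, so that a PCR fault is not blamed on reverse transcription.
3. Prepare the standard mix with fresh dNTPs, DTT and RNase inhibitor, since aged reagents or RNase can reduce yield.
4. Run the old stock beside a trusted lot on equal amounts of intact RNA, making enzyme the only variable.
5. Include a tube without reverse transcriptase to expose contaminating DNA.
6. Replace the stock if it alone repeatedly performs poorly, because the shared reagents have then been cleared.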